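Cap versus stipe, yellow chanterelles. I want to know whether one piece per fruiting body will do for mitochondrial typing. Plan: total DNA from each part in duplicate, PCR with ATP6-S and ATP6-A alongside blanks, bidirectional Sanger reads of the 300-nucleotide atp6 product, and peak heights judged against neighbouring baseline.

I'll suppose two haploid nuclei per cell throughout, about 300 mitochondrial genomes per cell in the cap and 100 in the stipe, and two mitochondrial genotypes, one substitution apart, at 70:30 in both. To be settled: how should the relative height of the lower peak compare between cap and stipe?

The mitochondrial-to-nuclear ratio differs threefold between the tissues, and total DNA includes both genomes. If a nuclear insertion of atp6 existed and the primers amplified it, it would contribute proportionally more in the stipe.

A single-copy insertion in each nucleus would add two templates per cell. If both carried the minor base, its share would rise from 30% to 92/302, or 30.5%, in the cap, and to 32/102, or 31.4%, in the stipe. If they carried the major base, the shares would be 29.8% and 29.4%. Either way, the tissues differ by less than one percentage point, below ordinary variation in Sanger peak heights. A visible difference would need many nuclear copies or strongly preferential amplification, and nothing here suggests either.

Otherwise, copy number changes only the amount of starting template. Both extracts will supply plenty, and two 300-nucleotide products differing by one internal substitution should amplify almost equally. Dye incorporation and sequence context can skew the peak ratio, so forward and reverse reads may differ, but that skew is shared by cap and stipe read in the same direction.

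The lower peak should therefore have the same relative height in both: roughly 30% of the combined signal, or a little over 40% of the taller peak, well above a clean baseline. Under these assumptions, one piece per fruiting body, from either part, will do.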